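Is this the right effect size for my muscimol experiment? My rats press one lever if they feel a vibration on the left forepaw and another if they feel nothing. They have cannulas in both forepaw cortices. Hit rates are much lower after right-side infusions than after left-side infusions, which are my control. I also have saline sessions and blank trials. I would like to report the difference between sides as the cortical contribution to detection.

Add sessions infusing both hemispheres together, at the same dose per site, and compare right, left and bilateral infusions each with saline. Your control may not be neutral: ipsilateral inactivation can push rats toward "yes," while contralateral inactivation pushes them toward "no," inflating your difference. Inactivating both sides can cancel those pushes.

Labs disagree on how general this is, so check whether false alarms move oppositely after single infusions and return to saline levels after paired ones. If so, report the bilateral loss in d′ = z(hit rate) − z(false-alarm rate). It may be much smaller.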